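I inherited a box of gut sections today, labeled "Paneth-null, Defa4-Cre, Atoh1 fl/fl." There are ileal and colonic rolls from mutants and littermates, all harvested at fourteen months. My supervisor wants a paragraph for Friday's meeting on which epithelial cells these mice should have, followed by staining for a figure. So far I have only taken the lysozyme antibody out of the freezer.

Fourteen months matters more than the label. This cross starts out Paneth-selective, but older mice lose other Atoh1-dependent cells across the small intestine. I should predict mostly enterocytes in the ileum, with goblet and enteroendocrine cells depleted too, and normal colonic lineages. Lysozyme alone would appear to confirm the label while missing all that. The evidence is limited, so I'll add MUC2 and chromogranin A, count both regions against littermates, and check tuft cells separately with DCLK1. I'll name the phenotype after whatever is actually missing at this age.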